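When does a cell's name tag stop being reliable? In one strain of fluorescent mice, immune cells called neutrophils glow brightly and monocytes more dimly. Once Listeria infection is established in the spleen, the two glow much alike, and a cutoff taken from healthy animals mixes them up.

Other mice are engineered so that cells using two particular genes can be removed on demand. The pair supposedly singles out the brain's microglia, but certain lung macrophages use both genes and disappear too. In each case, a tag looked exclusive because some state or tissue had gone unexamined.

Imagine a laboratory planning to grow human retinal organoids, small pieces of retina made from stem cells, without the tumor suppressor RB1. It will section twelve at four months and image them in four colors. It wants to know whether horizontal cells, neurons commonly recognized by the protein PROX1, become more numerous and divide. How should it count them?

Losing RB1, like infection, changes the state of the cells wearing the tags. And as in the lung, an unintended population qualifies: tumor-like precursors of cone photoreceptors stain for PROX1. Because they proliferate, pictures can suggest a boom in dividing neurons while single-cell RNA profiles show those neurons losing ground.

Demanding two horizontal markers is doubtful protection, since the precursors express several. Nor can the intruders be checked separately, as a lung can. They share the organoid with the neurons, and even the next section holds different cells.

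The laboratory should stain every counting section for nuclei, PROX1, the division marker Ki67 and a cone marker such as RXRγ, checking that it labels tumor cells and spares control neurons. Only PROX1-positive, cone-negative cells count as candidate neurons. This scheme has not been benchmarked, and any candidates still dividing need a further panel with VSX2, since retinal progenitors can carry PROX1 too.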